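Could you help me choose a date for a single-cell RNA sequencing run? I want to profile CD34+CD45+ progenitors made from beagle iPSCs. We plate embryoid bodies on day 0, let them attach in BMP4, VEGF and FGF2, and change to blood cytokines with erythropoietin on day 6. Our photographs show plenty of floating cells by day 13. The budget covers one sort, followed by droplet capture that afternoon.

Most people would pick day 13 for its abundant cells, but by then you would probably sequence mostly erythroid cells. In this dog system, CD34+CD45+ cells appear around days 6–7, as round cells first detach, and can vanish by day 9.

Aim for day 7. Stagger platings so that cultures reach days 6, 7 and 8 on your booking, and sort the double positives. For more cells, plate more wells. This timing rests on limited evidence, so check your line beforehand, if you can, by staining daily on days 5–9.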